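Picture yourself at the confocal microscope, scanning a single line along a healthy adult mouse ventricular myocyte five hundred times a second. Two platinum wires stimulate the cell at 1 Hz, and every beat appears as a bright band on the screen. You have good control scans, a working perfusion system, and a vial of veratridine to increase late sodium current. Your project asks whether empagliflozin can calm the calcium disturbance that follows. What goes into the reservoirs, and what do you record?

Most of you would look up the concentration that modifies half the channels and prepare something micromolar. You would probably then watch your cell crumple permanently. That concentration comes from voltage clamp, where voltage is imposed and sodium is dialyzed. In your cell, a few channels staying open can lengthen depolarization and bring in sodium on every beat. The exchanger then favors calcium gain. This amplification probably explains why channel potency can mislead you a hundredfold or more.

So first, load with 1 µmol/L Fluo-4 AM for 30 to 60 minutes, stimulate about 10% above threshold, and turn the laser down. Reject cells that are unstable or already fire between beats.

Second, and this matters most, try about 20 nanomolar veratridine. Expect unstimulated transients within minutes. Back off if the cell heads toward hypercontracture, and creep upward if it stays regular. You want persistent events in a cell that lasts the session. The evidence for that number is narrow, so verify it at your temperature and bath calcium.

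Third, take one cell through baseline, veratridine, veratridine plus 1 µmol/L empagliflozin, and veratridine alone again, perfusing each for over two minutes.

Fourth, scan the last 50 seconds of each period without gaps, saving the stimulus times. Short scans and averaged beats can hide what you came for. Count the peaks that have no matching stimulus.

Fifth, repeat across cells, divide the mean count with drug by the same cells' mean in veratridine alone, and subtract from one. Expect partial relief, perhaps half.

Finally, run your controls. Events should return when empagliflozin is withdrawn and decline with 10 µmol/L ranolazine. See what empagliflozin alone does to ordinary beats. And before claiming selective late current block, measure late current, peak current, and sodium/calcium exchange separately.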